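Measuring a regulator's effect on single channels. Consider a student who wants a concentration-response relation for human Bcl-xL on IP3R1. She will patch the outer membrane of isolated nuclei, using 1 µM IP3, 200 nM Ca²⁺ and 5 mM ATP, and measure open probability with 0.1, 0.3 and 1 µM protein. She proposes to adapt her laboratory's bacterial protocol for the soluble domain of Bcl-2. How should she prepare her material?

She should make full-length Bcl-xL, including the membrane anchor in residues 209–233. It inhibits at her highest dose and more weakly at the lower two, whereas anchorless protein shows no effect even at the highest. Purified Bcl-2 inhibits without its anchor, so copying that design would lead her to a false negative. Folding tests would not expose the mistake, because shortened Bcl-xL is helical and withstands heat better than the complete molecule.

Nickel purification with an N-terminal His6 tag is workable, but soluble bacterial protein sometimes loses part of its tail. Ordinary electrophoresis in SDS misses this, so she needs an intact mass or isoelectric focusing. If she finds clipping, inclusion bodies or the nanodisc-inserted fraction from cell-free synthesis will supply full-length material, although its channel activity is unproven.

She should next titrate 8–500 nM protein against dye-filled liposomes with 100 nM Bax and 20 nM Bim, dividing release by that without Bcl-xL. A few tens of nanomolar should roughly halve it.

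Anchorless protein does protect liposomes at 5–10 µM. Whether more would also inhibit the channel is unknown, so she must test higher doses before pronouncing it inactive. Her curve should be built with the verified full-length preparation.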